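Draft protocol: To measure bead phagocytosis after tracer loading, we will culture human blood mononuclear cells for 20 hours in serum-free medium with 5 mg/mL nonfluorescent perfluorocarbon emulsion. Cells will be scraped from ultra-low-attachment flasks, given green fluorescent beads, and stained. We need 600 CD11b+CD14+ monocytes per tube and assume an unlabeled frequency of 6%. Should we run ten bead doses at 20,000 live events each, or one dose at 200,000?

Comments: Spillover from tracer into the bead channel is the obvious worry, but this emulsion carries no fluorophore. More consequential is the transfer before measurement, since material left behind often differs from material taken. Dissected retinas lose their thinly populated edges, for example, and so appear more densely packed than they were.

Here labeled monocytes may cling to the flask, although hidden CD14 is another unproven possibility. A dose curve could then rest on a handful of unusual cells. Overnight labeling can reduce the measured monocyte fraction 8- to 17-fold, even with this harvest and unchanged viability. That estimate has little replication, so proceed as follows.

1. Plan on 5–12% of the unlabeled frequency, and choose the single dose: 600 / (0.06 × 0.05) requires 200,000 live events.
2. Compare absolute monocyte yields with identically handled unlabeled cultures, as a quality check of its own.
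3. Stain a further cold EDTA rinse, and include CD64 with HLA-DR. If cells are physically missing, report phagocytosis for recovered monocytes only.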